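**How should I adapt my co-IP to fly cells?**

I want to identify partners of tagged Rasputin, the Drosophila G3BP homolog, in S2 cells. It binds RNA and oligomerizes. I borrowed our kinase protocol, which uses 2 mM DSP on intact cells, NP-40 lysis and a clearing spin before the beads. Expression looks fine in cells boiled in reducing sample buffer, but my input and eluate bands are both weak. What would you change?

Most people would add more beads, or try 1, 0.5 and 0.25 mM DSP. All of those could fail together. Crosslinking can make a self-associating RNA-binding protein sediment during clearing, and the dose that avoids this may be around 100-fold below normal. For an FMRP fragment, the soluble range is roughly 1–10 µM. Applying that to Rasputin is plausible but untested, so treat 10 µM as a first guess and check it as follows.

1. Dissolve fresh DSP at 4.04 mg/mL in dry DMSO to make 10 mM.
2. Prepare 100× stocks for final doses of 0.5, 1, 5, 10, 25, 50 and 100 µM, plus DMSO alone. Do not drop the lowest doses, as they are the reason for the experiment.
3. Wash the cells into PBS, keeping density and volume identical. Add each stock at 1:100 and leave for 30 minutes at room temperature.
4. Quench with 20 mM Tris, pH 7.5, for 15 minutes.
5. Lyse in 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol. Spin, saving the pellet as well as the supernatant.
6. Run equal cell equivalents under reducing conditions, and probe for Rasputin and a known partner.
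7. Plot pellet signal over soluble signal against dose. Use the highest dose before either curve clearly exceeds its DMSO value. If 0.5 µM is already too much, extend the series downward.
8. Look for larger species on a non-reducing gel, and compare partner recovery with an uncrosslinked IP. Staying soluble does not mean that anything was linked.
9. Scale up with the same concentration and reagent per cell. Verify bait enrichment, then submit at least three replicates alongside identically treated cells lacking the tagged bait.

Some hits may be indirect or connected through RNA. Titrate again if you alter the expression level or lysis buffer.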